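Neutralisation panels are used to ask whether one HIV antibody accounts for the range of strains that its donor's plasma blocks. A strain usually counts only if inhibition reaches 50%. Some antibodies level off below that, so real activity is missed and other antibodies are wrongly invoked.

In maize, a mutation restoring pollen fertility is traced by requiring it in all fertile descendants. Some owe their fertility to fresh mutations elsewhere, and the right gene is dropped. In both fields, a rejection produced by the criterion is mistaken for a biological finding.

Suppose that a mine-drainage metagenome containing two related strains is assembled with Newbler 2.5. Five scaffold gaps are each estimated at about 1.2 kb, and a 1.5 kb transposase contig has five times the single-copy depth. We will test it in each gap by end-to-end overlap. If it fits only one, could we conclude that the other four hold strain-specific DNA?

Complete overlap is the criterion here, like half-inhibition or perfect inheritance, and strain-specific DNA is the extra explanation invited by its failures. Yet the depth suggests five copies, with only one placed. What the parallels cannot tell us is why the others would fail. Newbler builds a repeat contig from all its loci, but often extends the tips into the flanks of only one. One fit and four failures is therefore quite compatible with the same element occupying all five gaps.

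To decide, align the 1,000 bases bordering each gap to the contigs with BLASTN. Accept correctly oriented overlaps entering the gap at above 95% identity within the aligned segment. No limit on tip length is established, so inspect the leftovers, which should match the successful gap's flanks. At the other gaps, trim these tips and retain the unique flanking sequence. Merge with every overlap counted once, and compare each added length with its mate-pair estimate.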